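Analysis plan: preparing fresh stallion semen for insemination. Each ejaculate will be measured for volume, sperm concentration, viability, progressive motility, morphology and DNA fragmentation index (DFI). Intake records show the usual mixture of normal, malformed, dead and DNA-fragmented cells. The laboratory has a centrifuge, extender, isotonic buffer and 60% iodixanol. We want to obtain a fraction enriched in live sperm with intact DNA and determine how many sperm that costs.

The separating density will be 30% iodixanol (1.163 g/ml). Intact sperm are mostly lighter than this, while dead and fragmented sperm are mostly heavier. Both float on 40%, so a plain 20%/40% interface would collect them together.

Gel-free semen will be diluted 1:1 with warm extender, then mixed 1:1 with stock to reach 30%. In a 15 ml tube, 2 ml of this mixture will sit above 2 ml of 40% and below 2 ml of 20%. After 20 minutes at 1,000 × g and room temperature, we will remove the largely malformed surface band and collect the 20%/30% interface as the product.

The primary comparison will be DFI in that fraction against the starting semen. Every band will be assayed for DFI, viability, motility and morphology, with damage expected to concentrate on the 40% cushion. Recovery will be band volume times concentration, divided by total sperm loaded. We will budget for about half, or a fifth with heavy fragmentation. Supporting evidence is limited, and these endpoints cannot establish pregnancy rates.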